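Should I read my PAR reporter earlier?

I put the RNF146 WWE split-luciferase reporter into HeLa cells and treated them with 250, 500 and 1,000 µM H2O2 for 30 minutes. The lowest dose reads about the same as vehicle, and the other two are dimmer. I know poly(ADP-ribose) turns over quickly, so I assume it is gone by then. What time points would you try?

Calling this PAR decay would confuse missing light with missing polymer. PAR can persist after 30 minutes at 250 µM while luminescence is suppressed. Oxidative interference with luciferase is suspected, though unproven. All your doses exceed the expected working range of about 12.5–50 µM, so change concentration before timing.

Keep the 30 minutes and dilute peroxide twofold from 200 down to about 3 µM, with vehicle and around eight wells each. Put on fresh medium containing 150 µg/mL D-luciferin four minutes before reading. Choose a dose on the ascending side of the curve. The range I quoted comes from osteosarcoma cells alone, and HeLa may differ.

Alongside, treat cells whose N-terminal fragment carries WWE R163A, which cannot bind PAR. Express each line's average as a multiple of its own vehicle average. An increase confined to the sensor points to PAR, whereas dimming in both points to the readout. Finally, a PARP inhibitor should reduce your signal and a PARG inhibitor should boost it. You should not need kinetic reads.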